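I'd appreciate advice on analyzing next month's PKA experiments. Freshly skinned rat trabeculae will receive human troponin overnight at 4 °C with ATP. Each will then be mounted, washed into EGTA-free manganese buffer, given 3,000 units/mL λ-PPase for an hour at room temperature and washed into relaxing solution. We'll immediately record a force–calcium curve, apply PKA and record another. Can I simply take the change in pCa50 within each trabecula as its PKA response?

Yes, the paired difference is the right measure. Trouble arises in this kind of work when exchange alone is trusted to provide unphosphorylated troponin I, since fresh rat trabeculae keep about half their starting phosphate. Your hour with lambda phosphatase comes after exchange and directly before the first curve, so troponin I will be largely dephosphorylated when you record the baseline. Each trabecula also serves as its own treated reference, which keeps the phosphatase's effects on mechanics from being counted as a PKA response.

Record both curves at the same temperature and sarcomere length, about 2.1 μm. Subtract passive force, normalize each curve to its own maximum and fit the Hill equation to obtain pCa50 and the Hill coefficient.

For every trabecula, calculate ΔpCa50 as the value after PKA minus the value before it. A negative number means that calcium sensitivity fell. Run the experiments as scheduled, plot the individual pairs and report the mean change with its confidence interval, accounting for trabeculae that share a heart.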